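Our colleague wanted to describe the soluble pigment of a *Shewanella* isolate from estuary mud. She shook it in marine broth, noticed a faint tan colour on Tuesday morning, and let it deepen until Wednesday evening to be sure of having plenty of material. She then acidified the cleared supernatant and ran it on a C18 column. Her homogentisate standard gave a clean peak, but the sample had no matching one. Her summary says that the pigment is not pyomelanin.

The conclusion is premature, because the time to sample was Tuesday morning. Colour lags behind free homogentisate, which can be nearly exhausted while the broth is still getting darker. Waiting gave her more pigment, but it may have cost her the precursor. She should regrow the isolate, collect at the very first tint, and clear, acidify and freeze the supernatant straight away. Since this timing is known mainly from *Aeromonas*, she should also sample before and after onset, at gaps of 12 hours or less, before ruling out pyomelanin.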